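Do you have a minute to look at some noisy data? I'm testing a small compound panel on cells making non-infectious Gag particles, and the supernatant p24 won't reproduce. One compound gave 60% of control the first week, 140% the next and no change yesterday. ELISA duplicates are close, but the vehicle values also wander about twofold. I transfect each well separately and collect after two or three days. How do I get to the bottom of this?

My best bet is that well-to-well transfection differences are swamping any compound effect, with harvest time adding to the noise. Close duplicates clear your ELISA pipetting, but with vehicle wandering twofold, 60% and 140% could both mean no effect.

Transfect one batch of cells, then pool and replate them the next morning. Once they've attached, change into medium containing compound or matched DMSO and collect exactly 24 hours later. Keep passage range, density and plasmid prep consistent, and fill the edge wells with PBS.

Before repeating the panel, compare six pooled vehicle wells with six separately transfected ones on one ELISA plate. If pooling brings the CV down to about 15%, you've found it. If both stay noisy, check seeding and cell carryover, and spin supernatants before sampling. If only the weekly averages move, rerun saved supernatants together, diluted into the middle of the curve, to separate ELISA drift from culture differences.

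Then test each compound at three or four doses in triplicate wells on three separate days, using single-use aliquots. Measure lysate p24 and viability too. Supernatant p24 divided by the supernatant plus lysate total helps correct for expression, while viability catches toxicity. The ELISA also counts soluble Gag, so a myristoylation inhibitor can raise supernatant p24 in some cells while blocking particle release. For hits and any compound aimed at Gag membrane binding, pellet cleared medium through 20% sucrose (120,000 g, one hour, 4 °C) and blot for Gag.

If transfection remains troublesome, move to a stable or inducible Gag line. A compound with no dose response in the tightened assay is probably inactive, though only the pellet tests particle release directly.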